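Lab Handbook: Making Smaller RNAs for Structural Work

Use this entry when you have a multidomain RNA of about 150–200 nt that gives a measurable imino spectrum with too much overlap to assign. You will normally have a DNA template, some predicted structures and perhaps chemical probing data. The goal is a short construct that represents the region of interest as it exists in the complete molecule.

Do not simply cut at predicted helices and stop when the fold breaks. Models can invent stems or miss real ones, even with probing data. Steps 4 and 5 matter most.

1. Record a full-length 1D imino reference. Start with 20 mM MES, pH 6.0, and 50 mM NaCl at 298 K, because mild acidity exposes more noncanonical signals. Keep conditions fixed so that differences reflect the cuts.

2. Delete 10, 20, 30 and 40 nt from both ends together, and continue until you reach the target region. Count any residues added for transcription, since they can pair too.

3. List gained and lost peaks for each fragment. Even one clear new peak suggests altered pairing. Flank signals may go, but core signals must stay. Provisionally call a peak core if any shorter fragment shows it at its reference position.

4. Pair the existing primers in new combinations to make asymmetric fragments in 10-nt steps. Include fragments shorter than your failures. The remnant of a severed helix probably finds a new partner, so cutting further can rescue the fold. Returning native peaks mark a promising boundary.

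5. Scan between neighbours that bracket a change, even if neither passes. A typical pair has extra peaks in the longer fragment and missing peaks in the shorter. Begin with the shorter, fix one end and move the other by one nucleotide per construct. Then try shortening the opposite end. One or two terminal residues can stabilise a distant hairpin, so steps of 2–3 nt may miss the answer.

6. Select the shortest fragment with all core peaks and no new ones. Overlay its imino NOESY on the full-length NOESY, and test activity where possible, because matching iminos cannot establish identical tertiary structure. Only afterwards guide assignment with models that fit the observed noncanonical pairs.

Support for this procedure is limited, comes from magnesium-free samples and covers fine scanning only at the 3′ end. Your own scan will show how sensitive your RNA is. A single-domain RNA may have no separable core.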